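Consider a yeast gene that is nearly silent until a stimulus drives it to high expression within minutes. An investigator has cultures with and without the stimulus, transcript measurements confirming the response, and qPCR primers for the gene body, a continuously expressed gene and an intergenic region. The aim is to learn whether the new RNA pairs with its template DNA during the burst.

A hybrid is detectable only if it persists until capture. S9.6 DRIP captures after extraction, so absent hybrids and fragile hybrids look alike. Persistence can differ between loci, so a successful constitutive control cannot separate those possibilities.

It follows that capture belongs inside the cell. Express tagged RNase H1, which recognizes hybrids, add formaldehyde before collecting the stimulated culture, and immunoprecipitate the tag (R-ChIP). Require gene-body recovery above unstimulated, stimulated empty-vector and intergenic levels.

This evidence is indirect, and fragility remains a likely explanation with narrow support, so try both assays on your gene.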